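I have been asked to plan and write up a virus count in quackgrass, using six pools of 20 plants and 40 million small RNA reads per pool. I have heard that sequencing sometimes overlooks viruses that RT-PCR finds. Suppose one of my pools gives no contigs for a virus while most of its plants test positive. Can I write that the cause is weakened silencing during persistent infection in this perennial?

No, that would turn a possibility into a finding. I can say outright that deep sequencing of pooled grasses can miss a virus even when most plants are RT-PCR positive. I can also say that a poor yield of viral small RNAs is the likeliest reason, ahead of dilution by healthy plants. But poor yield could come from reduced silencing or simply from little virus, and my reads would not separate the two. Some bands might also reflect insect residue or contamination.

What I need is a defensible count. I'll keep tissue and separate extracts, then screen all six pools by RT-PCR for every virus found in any library. Even a very strong pool won't set a detection limit for the other five. I'll run a positive control and an extraction blank, sequence products, and re-extract plants behind surprises. For each RT-PCR-positive pool, I'll test all 20 plants.

I'll report positives out of 20 with a binomial interval, and mention weakened silencing only as one candidate alongside low titre.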